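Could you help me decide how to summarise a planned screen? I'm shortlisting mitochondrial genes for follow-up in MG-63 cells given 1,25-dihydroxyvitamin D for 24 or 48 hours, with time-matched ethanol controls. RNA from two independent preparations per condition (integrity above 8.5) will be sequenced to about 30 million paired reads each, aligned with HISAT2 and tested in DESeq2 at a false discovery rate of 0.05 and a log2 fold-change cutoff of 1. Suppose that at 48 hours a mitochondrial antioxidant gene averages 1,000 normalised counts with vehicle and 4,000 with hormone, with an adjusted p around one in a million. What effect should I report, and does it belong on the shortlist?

Going from 1,000 to 4,000 normalised counts is a fourfold increase, or a log2 fold change of 2. Your time-matched ethanol controls account for both the solvent and time in culture, and at these counts, sampling noise in the reads is only a few percent.

The first thing I'd weigh is how well two preparations per condition pin down the size of the effect. DESeq2 borrows dispersion information across genes, which makes the test workable, although hits selected from a screen tend to be somewhat overestimated. The true induction would have to be less than half of what you observed to fall below your cutoff. That is unlikely for a well-expressed gene with this adjusted p value, and I would expect fold-change shrinkage to move it only slightly.

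I'd also consider whether the hormone could change mitochondrial abundance and lift many related transcripts together. That matters most for transcripts from mitochondrial DNA, whereas mitochondrial antioxidant enzymes are encoded in the nucleus. DESeq2's normalisation is also resistant to shifts in a minority of abundant transcripts, so a fourfold artefact from this source is implausible. Your other mitochondrial genes will show whether the response is selective or part of a broader programme.

Yes, put it on the shortlist. Report approximately fourfold higher mRNA with 1,25-dihydroxyvitamin D than with time-matched vehicle at 48 hours (log2 fold change about 2, adjusted p about 10⁻⁶, two independent preparations per condition), using DESeq2's fitted estimate and standard error, and show the 24-hour result alongside. Whether the gene is a direct receptor target, and whether protein and antioxidant activity rise too, are questions for the follow-up.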